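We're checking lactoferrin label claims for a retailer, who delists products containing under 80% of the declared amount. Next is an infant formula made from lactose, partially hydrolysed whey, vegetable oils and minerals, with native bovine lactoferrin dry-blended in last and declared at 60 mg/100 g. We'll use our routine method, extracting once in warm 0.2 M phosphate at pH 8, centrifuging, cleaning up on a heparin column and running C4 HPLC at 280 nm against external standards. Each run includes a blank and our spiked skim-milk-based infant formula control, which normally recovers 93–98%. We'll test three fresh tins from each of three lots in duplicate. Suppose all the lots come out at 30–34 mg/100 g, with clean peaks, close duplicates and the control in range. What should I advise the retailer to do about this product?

Your delisting line is 48 mg/100 g, so those results would fall far below it. Dry blending can leave tins uneven, but nine tins agreeing across three lots would rule out unlucky sampling. Heat damage is unlikely because the lactoferrin goes in last, and fresh tins leave little room for storage loss. An in-range control also argues against a failed column or badly made buffer.

That control, though, shows that you can recover lactoferrin from a skim-milk formula. Can you recover it from hydrolysed whey? Heparin captures lactoferrin through its positively charged surface, and this product brings a large excess of peptides that your control lacks. Basic peptides could compete for the column, while acidic ones could associate with lactoferrin and hinder its capture. Anything lost in the pellet or flow-through never reaches the HPLC, and external standards cannot correct for it. A consistent loss would still give you clean peaks, close duplicates and matching lots.

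A correctly labelled product recovered at 50–57% would give exactly your 30–34 mg/100 g. Even at 65% recovery, a reading of 32 would mean about 49, which passes. I can't tell you that losses this large are occurring, since results for partially hydrolysed formula are mixed from lab to lab, and consistent underdosing is entirely plausible. Your results would simply look the same either way.

You can separate the two with one more run. Spike powder from each lot with native lactoferrin at 60 mg/100 g before extraction, and run it beside unspiked portions. If the reading rises by about 57, the method is working in this formula. If it rises by only about 32, the method is losing enough to explain the whole shortfall.

Advise the retailer to hold the decision until that run is done. If recovery is near your usual range, you can confidently report about half the declared amount and recommend delisting. If it is poor, the figures cannot support delisting, and the product needs measuring again with a preparation shown to work in hydrolysed formula.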